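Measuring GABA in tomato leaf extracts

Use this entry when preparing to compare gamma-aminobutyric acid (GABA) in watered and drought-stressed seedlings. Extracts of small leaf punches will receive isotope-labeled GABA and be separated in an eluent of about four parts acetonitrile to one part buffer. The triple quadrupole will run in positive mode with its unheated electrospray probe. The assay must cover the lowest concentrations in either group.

1. Before entering transitions, pass a GABA standard through the column in full scan at working settings. Look for [M+H]⁺ at m/z 104 and a co-eluting ion at 145. Tranexamic acid, another small polar amino acid, appears mainly as its acetonitrile adduct under such conditions, so its protonated ion carries little of the signal. Whether GABA does likewise isn't established.

2. Do not shortcut the scan with flow injection. For tranexamic acid, that makes [M+H]⁺ look up to twice as abundant relative to the adduct.

3. Note both absolute intensities whenever you alter gas or flow, since either could shift the balance or the total.

4. If the ion at 145 is minor or missing, keep 104, because there is little to gain.

5. If it is large, compare both precursors in one batch of low-level spiked leaf extract, allowing for native GABA. Pair each with the corresponding labeled ion, since an adduct can't be counted on without that standard. Adopt whichever gives better signal-to-noise, accuracy and precision.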